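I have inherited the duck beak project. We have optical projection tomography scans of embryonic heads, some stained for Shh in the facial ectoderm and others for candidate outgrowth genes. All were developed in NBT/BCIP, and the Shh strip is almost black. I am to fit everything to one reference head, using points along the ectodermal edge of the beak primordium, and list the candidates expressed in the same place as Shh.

What will I actually place those points on? Anatomy comes from autofluorescence, which black precipitate blocks, so the edge may be missing just where Shh lies. My first instinct says that points set too deep will push the strip outward, leaving a harmless gap. But the error to expect runs inward. Ectodermal signal ends up in mesenchyme, so my list could fill with genes that are merely neighbours.

I will look for holes in the anatomy channel first. Affected scans can serve for broad domains, with any overlap under the strip marked as suspect.

Next I will request fresh heads for Shh, detected with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde to keep background down. I will fit the warp to their anatomy and then apply it to the signal.

Support for that remedy is only qualitative, so I need my own yardstick. I will map a purely ectodermal marker against a purely mesenchymal one and call any overlap of similar depth unresolved. Some candidates may really occupy both layers, but I will need sections or double labelling to say which.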